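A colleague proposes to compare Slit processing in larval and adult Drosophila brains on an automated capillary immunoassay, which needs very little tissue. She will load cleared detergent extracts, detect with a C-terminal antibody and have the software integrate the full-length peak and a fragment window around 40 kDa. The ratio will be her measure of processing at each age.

The main weakness is that an empty window would be scored as no processing. On Western blots of some fly embryo extracts, Slit-C is seldom seen even though Slit-N shows that the cut was made. This is not uniform across laboratories, and in other extracts Slit-C is easily seen near 80 kDa, which her window would exclude. She needs to find out what brains do on her instrument.

I would run a pilot at both ages with an N-terminal antibody in parallel capillaries. She should read the full C-terminal trace, particularly around 40 and 80 kDa, allowing for sizing differences between capillaries and gels. To help identify an 80 kDa peak, she can compare wild-type and amontillado mutant embryos, since that band nearly disappears in the mutant. If neither fragment registers, she needs a positive control for detection.

Slit-N will establish cleavage without giving the proportion cut. My recommendation is to drop the ratio, add the second antibody and report which forms are detected at each age.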